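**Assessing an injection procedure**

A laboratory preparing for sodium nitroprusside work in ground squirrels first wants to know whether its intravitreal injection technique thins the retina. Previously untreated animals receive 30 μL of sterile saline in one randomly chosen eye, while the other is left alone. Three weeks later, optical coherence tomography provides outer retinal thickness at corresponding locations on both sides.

The standard approach compares the two eyes, which can understate injury when a damaging dose of nitroprusside affects the opposite retina as well. These animals have received only saline, so that concern does not apply, and the untouched eye is a suitable control.

With the injected side masked, average the locations within each eye and calculate 1 − injected thickness/untouched thickness for every squirrel. Report the mean and its confidence interval, counting each animal once. Pairing reduces variation between individuals, and this question requires no separate control group.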